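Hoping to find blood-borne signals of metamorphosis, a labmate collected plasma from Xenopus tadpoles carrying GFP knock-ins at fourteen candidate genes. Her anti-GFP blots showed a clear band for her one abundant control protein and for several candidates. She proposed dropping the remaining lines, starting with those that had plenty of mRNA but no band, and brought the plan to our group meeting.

Keep the lines, and first blot at least five comparably tagged, known plasma proteins of varied abundance, size and processing under identical conditions. One abundant control hides how much the assay misses, possibly half or more, though evidence is limited. The fraction of the whole panel detected, s, gives a false-negative rate of 1 − s. Compare the candidate detections with 14 × s. A similar count fits a good list, while leaving each blank unresolved. Plentiful mRNA does not settle those blanks, because tags can block secretion or be cut off.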